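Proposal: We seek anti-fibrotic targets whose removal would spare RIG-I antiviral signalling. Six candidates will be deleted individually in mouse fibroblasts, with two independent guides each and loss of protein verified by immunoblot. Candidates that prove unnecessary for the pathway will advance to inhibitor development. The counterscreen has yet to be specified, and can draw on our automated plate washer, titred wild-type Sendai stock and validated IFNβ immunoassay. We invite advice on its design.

Review: Incomplete knockout is the standard objection to a negative screen, and your immunoblots answer it. My concern is that candidates advance on an absence of effect, which your existing tools would assess under just one provocation and at just one endpoint. Such a filter catches indispensable components, but can let through those that carry a share of the signal or serve another branch.

A Sendai and IFNβ screen would correctly reject MAVS, for example, yet would pass TRAF6, which contributes to RIG-I signalling. The virus's own antagonists may obscure that contribution, though this is not established. Nobody knows how many proteins behave likewise, but you could invest in an inhibitor that weakens the defence you meant to preserve.

Please state that normal interferon after wild-type Sendai is insufficient for advancement. With only six candidates, you can compare it with established C- or V-deficient strains at identical dose and time, and add Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Score NF-κB separately from interferon, using IL-6 and IκBα transcripts. Alongside IRF3 dimerisation, assess IRF7 through an early-to-late course of non-α4 IFNα transcripts and secreted IFNα. Where a defect appears, test rescue and control of viral replication. Advance the candidates whose knockouts respond normally throughout, and limit that assurance to fibroblasts.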